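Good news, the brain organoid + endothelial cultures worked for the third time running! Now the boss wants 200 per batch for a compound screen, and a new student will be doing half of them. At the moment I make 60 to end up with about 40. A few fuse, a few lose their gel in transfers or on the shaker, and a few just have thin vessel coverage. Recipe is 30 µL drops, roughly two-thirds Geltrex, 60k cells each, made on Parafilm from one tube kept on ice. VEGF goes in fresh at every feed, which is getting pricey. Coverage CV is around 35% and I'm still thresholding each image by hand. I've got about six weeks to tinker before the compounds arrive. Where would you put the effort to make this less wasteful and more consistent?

I'd put the effort into standardising drop making and automating the measurement, and leave the working recipe mostly alone. At your current yield, 200 usable cultures means making 300, whereas 85% would mean about 235.

Spend the first week on imaging. Fix the acquisition settings and write a Fiji or CellProfiler pipeline that measures coverage within an organoid mask, checked against your hand scores. Rescore the three batches to see how much of the 35% comes from thresholding, batch or individual drops.

In weeks two and three, tackle handling. Cells settle and gel thickens in a single tube, which may explain the thin coverage, so check coverage against casting order if you have it. Use cold aliquots of 15 to 20 drops, gently remixed, and start with size-matched organoids. Moving to one drop per well in low-attachment 48-well plates ends fusion and gives you independent wells for dosing. Use wide-bore tips for a single transfer, and recheck shaker speed, since small wells mix differently.

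Two-thirds Geltrex is close to the roughly 60% at which shaken drops break easily, so try a dozen at 80%, with your 60k cells in 6 µL plus 24 µL Geltrex. Networks may appear later and sprout little in the gel, but the cells reach the organoid as the drop degrades. Lots vary, so compare intact drops and coverage on the tissue with your usual mix before switching. If gel still strips off, try casting directly in low-attachment U-bottom wells, provided the cores stay healthy without shaking.

Alongside that, compare your usual VEGF with half the dose, and with a reduction only after networks form, using about 12 drops each. Bulk VEGF in single-use aliquots with carrier protein and smaller feed volumes may save enough anyway. If you have spare organoids, try 20 µL drops at the same cell density. Keep the current conditions unless a cheaper one clearly matches them.

Use weeks four to six for a rehearsal, with you and the student each making half from the same cells and a reserved Geltrex lot. Include vehicle and a VEGFR inhibitor such as axitinib to establish your assay window. At 35% CV, detecting a 30% change takes roughly 22 per group, so 200 covers only about eight compounds plus vehicle. Imaging each drop before dosing and analysing its change could reduce that considerably. Spread every treatment across both operators.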